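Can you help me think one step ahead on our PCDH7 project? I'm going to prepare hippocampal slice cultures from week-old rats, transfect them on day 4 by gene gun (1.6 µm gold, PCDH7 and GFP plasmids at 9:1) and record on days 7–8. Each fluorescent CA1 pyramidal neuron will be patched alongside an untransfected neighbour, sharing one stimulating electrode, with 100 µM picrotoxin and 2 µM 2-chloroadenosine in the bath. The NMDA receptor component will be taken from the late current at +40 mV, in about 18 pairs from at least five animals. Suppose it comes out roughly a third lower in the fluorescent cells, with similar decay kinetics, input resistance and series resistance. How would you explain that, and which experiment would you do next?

The paired design gives both cells the same slice, stimulus and drugs, so a consistent difference points to something in the transfected neuron. One candidate is the gold particle or GFP itself. To explain your result, that would have to remove a third of the synaptic current while leaving input resistance unchanged, three to four days after shooting. Biolistic GFP expression generally leaves excitatory currents comparable to those of neighbours, and badly damaged cells are usually lost or obvious by then. I think this is unlikely, though a few GFP-only pairs would confirm it in your hands.

The measurement itself should also hold. AMPA currents have largely decayed by the late time point, picrotoxin blocks GABA-A currents, and 2-chloroadenosine limits polysynaptic activity. Similar series resistance argues against a clamp difference, and similar decay argues against a large switch in GluN2 subunits.

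The more substantial risk is calling the effect specific to NMDA receptors. Losing a third of the functional synapses would give the same result as losing a third of the NMDA current at each synapse. That is quite plausible for an overexpressed adhesion protein, and input resistance would not reliably reveal it.

I would read the result as postsynaptic PCDH7 overexpression reducing NMDA receptor-mediated transmission, through either fewer synapses or fewer or less active receptors at each. Next, I would measure AMPA currents at −70 mV alongside the NMDA currents in the same pairs, which you can build into these recordings. Preserved AMPA currents would favour selective NMDA receptor regulation. A similar fall in both would favour synapse loss or reduced release, which spine imaging and paired-pulse ratios would help distinguish. Knockdown with rescue could then test whether endogenous PCDH7 does the same job.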